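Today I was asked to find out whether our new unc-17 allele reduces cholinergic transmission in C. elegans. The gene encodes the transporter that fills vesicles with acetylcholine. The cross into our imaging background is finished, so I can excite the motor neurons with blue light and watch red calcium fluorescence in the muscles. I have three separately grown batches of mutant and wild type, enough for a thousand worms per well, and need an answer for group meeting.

My instinct is to compare heights, but poorly loaded vesicles can still produce a normal peak, probably because the muscle grows more excitable. Endurance should tell me more. I will take a baseline, illuminate for 120 seconds, remove the light offset, and divide each ΔF trace by its own maximum. Then I will subtract wild type from mutant and look for negative values beyond about 25 seconds. Averaging the final 30 seconds gives me a provisional fatigue score, which I must check on fresh controls. Matching peaks will not clear this allele.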